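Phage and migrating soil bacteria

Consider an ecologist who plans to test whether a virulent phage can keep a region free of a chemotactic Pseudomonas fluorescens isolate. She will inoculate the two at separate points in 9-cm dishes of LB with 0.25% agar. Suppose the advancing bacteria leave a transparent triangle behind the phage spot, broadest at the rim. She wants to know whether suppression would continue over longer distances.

A pattern still changing at the rim has not revealed its outcome. With E. coli and T4 or T7, and with P. aeruginosa and phiKZ, such sectors in rich soft agar typically close, and a narrow infection accompanies the front. Closure is plausible for this soil pair but has to be tested.

Fill 24-cm plates with 200 ml of the same medium. Place 1 μl of host near a corner and 1 μl of phage about 2 cm ahead, leaving one plate without phage. Use doses from a few to at least 10,000 plaque-forming units, as small doses can miss transport. Cover with mineral oil after one hour, then scan at 300 dpi every 10 minutes for about 48 hours. Closure can take about 30 hours, and a slower isolate may need longer observation.

A gap that contracts to a lasting trail with phage at its tip marks a transient sector. A trail that stops calls for other doses and resistance tests on front cells before any claim of escape. If the triangle continues to broaden, report divergence only over the distance followed.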